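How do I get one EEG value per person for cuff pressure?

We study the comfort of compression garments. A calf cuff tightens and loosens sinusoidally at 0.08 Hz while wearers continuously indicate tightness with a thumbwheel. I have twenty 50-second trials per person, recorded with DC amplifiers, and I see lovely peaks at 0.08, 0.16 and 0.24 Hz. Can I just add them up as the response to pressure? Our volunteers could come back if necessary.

Best answer:

Spectra like yours arise from everything that repeats with the cuff. That includes any slow sensory response, any brief response as the cuff grips, and the work of judging tightness and turning the wheel. A thumb that moves during both tightening and loosening is active twice per cycle, for example. Rating can thus add harmonics while leaving the fundamental much the same, and your sum could overstate the response to pressure. Use 0.08 Hz alone for now, however good the other peaks look.

Do bring people back, and record identical trials with and without the wheel. Compare the conditions frequency by frequency. Keep a harmonic only if it remains without rating, and take its value from those trials. Until then, list the harmonics separately as possibly task-related and call the fundamental provisional. The evidence here is thin and concerns sound and heat, so this control is how you find out about pressure.

For the analysis, keep your high-pass cutoff low, say 0.01 Hz, and look for short deflections recurring each cycle, because they can pass for a slow wave in the spectrum. To remove them, run a 0.5-second moving mean over the raw trial, s0, to make s1. Pass s1 through a 2-second median filter and then a Gaussian with a 1-second full width at half maximum to make s2. Keep s0 − s1 + s2. Suit the windows to your deflections, stay well under your 12.5-second cycle, and treat every condition alike.

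Next, use an average reference and a cluster chosen beforehand, such as Cz and its neighbors. Fourier transform each four-cycle trial, unpadded, and average log power across trials to get L. Your value is L(0.08) − [L(0.06) + L(0.10)]/2.

Finally, compute |mean(exp(iφ))| from the trial phases φ at 0.08 Hz. This coherence should beat a random-phase null, and your values should exceed zero across wearers. If either test fails, report no reliable response and do not fall back on the harmonics.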